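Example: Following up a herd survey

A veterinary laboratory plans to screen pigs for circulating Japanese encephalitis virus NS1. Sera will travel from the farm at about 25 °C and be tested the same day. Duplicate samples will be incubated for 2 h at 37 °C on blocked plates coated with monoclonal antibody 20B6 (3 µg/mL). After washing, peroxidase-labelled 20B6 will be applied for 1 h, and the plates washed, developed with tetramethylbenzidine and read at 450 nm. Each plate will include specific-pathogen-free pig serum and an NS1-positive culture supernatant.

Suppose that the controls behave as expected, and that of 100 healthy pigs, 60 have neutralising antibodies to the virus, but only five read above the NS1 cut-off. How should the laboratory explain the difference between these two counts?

Using 20B6 for both capture and detection requires NS1 with at least two copies of its epitope, so dissociation into monomers during transport would hide positives. However, secreted NS1 consists of stable dimers assembled into larger complexes, and it circulates that way at a pig's body temperature of about 39 °C. Several hours at 25 °C will not split those dimers.

The two tests cover different periods. NS1 circulates for days around acute infection, whereas neutralising antibodies persist for months or years. The laboratory should report that 60 pigs have antibodies from past infection (or vaccination or maternal transfer, where applicable), while the five NS1-positive pigs probably have current or very recent infections.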